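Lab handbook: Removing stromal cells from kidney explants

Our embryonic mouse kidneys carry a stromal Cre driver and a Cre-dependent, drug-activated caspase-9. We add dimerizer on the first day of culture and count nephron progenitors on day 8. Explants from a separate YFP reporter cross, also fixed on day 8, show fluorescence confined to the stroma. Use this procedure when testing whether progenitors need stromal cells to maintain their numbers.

1. Map YFP in untreated explants on the day dimerizer would be added. Signal can disappear despite permanent recombination, so the day 8 pattern may omit susceptible cells.

2. List all labeled populations, however faint, as candidate targets. Reporter brightness does not establish which cells will die.

3. Fix explants each day and stain for death alongside cell-type markers. Sampling only the beginning and end can miss a brief wave entirely.

4. Calculate survival as 100 × ablated count / control count. Use dimerizer-treated Cre-negative explants to account for drug effects, and judge specificity from populations unlabeled at dosing.

5. If progenitors or other unintended cells were labeled, remove stroma without this driver, then separately remove only the unintended population. Credit the stroma when the first reproduces the phenotype and the second does not. If the progenitors themselves were labeled, rely on the first test.

Loss of early label is known from a brain driver, and its cause is unclear. Steps 1 and 3 establish whether it matters in kidney.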